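Does an effect always get bigger if you give it longer? Switch off a gene that mouse sperm precursors need, and within days most of them lack its protein. Wait several more days, and most of those remaining have it. The deficient cells have died, and you are studying the ones you missed.

Or stimulate T cells through a sensitive receptor and an insensitive one. After four hours, the first has produced more of an activation marker. By morning, the marker has levelled off and the two can look alike. Both experiments kept moving after the informative moment.

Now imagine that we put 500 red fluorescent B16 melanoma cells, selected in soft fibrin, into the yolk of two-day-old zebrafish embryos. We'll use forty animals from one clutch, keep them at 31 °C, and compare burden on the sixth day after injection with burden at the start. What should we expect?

You may want to extrapolate six days of division. But that is another long wait, during which cells can disappear, as in the testis. And whereas the T cell marker merely stops climbing, tumor burden can go back down. These cells can reach roughly 250% by day 3, then drop suddenly when the larvae are five to six days old. Dexamethasone blocks the drop, which hints at an immune cause. So our last image could show a modest graft, and we would call vigorous cells poor growers.

I can't promise you that curve. Different labs see different things, and cells that flourish elsewhere may grow, sit still or waste away in yolk. You have to check. Put some of your grafts in the yolk and some in the perivitelline space, at the same temperature, and image every day. If you see a peak, divide it by the starting burden for growth, and divide the final burden by the peak for persistence. If there is none, report final over starting burden.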